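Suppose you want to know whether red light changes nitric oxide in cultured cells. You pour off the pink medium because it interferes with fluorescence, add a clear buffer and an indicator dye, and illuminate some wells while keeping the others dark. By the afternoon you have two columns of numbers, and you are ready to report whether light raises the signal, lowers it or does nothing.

You could get any of those three answers from the same cells and lamp, because pouring off the medium also took away their food. Given pyruvate, cells may brighten by about 15% relative to dark controls. Given nothing, they may not respond. Given succinate, they may read about a fifth lower. A dark control cannot warn you of this, since it only tells you what light does in that particular buffer.

So make 8 mM sodium pyruvate your default. On your first plate, run it beside substrate-free buffer and whichever fuel you hope to use, covering some wells of each with foil. Work out 100 × (exposed − sham)/sham separately for each buffer and time, and show the raw readings, because small denominators magnify changes. If faint controls accompany a missing or inverted effect, try pyruvate before altering the dose.

This pattern is known from just one cell line, wavelength and dye. Let that first plate set your prediction, and do not extend it to complete medium or tissue.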